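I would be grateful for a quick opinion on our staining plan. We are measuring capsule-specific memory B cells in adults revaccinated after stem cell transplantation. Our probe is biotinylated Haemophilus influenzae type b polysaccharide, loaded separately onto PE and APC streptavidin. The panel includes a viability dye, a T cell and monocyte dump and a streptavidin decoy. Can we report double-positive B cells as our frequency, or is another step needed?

Your plan is sound. An extra step is needed when a probe carries sialic acid, as group B streptococcal capsules do, because Siglecs on B cells can then produce binding that passes all your gates. The Haemophilus type b capsule has no sialic acid, so Siglec blocking would serve no purpose.

Titrate the probe, stain on ice, and count live, dump-negative, decoy-negative memory B cells positive for both PE and APC. Divide by total memory B cells. Include a no-probe tube, and confirm as usual that excess unlabelled polysaccharide competes the staining away.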